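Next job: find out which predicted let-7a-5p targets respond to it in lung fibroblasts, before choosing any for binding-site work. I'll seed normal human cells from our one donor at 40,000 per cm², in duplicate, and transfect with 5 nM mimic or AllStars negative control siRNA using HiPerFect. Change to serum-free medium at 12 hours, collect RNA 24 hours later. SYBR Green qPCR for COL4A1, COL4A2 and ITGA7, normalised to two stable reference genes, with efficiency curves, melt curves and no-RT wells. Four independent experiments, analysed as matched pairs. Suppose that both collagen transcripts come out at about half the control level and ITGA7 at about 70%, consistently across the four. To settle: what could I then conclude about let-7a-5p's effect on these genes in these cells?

With two collagens and an integrin all falling, I would ask whether transfection simply dampens matrix gene expression. However, the AllStars cells receive the same lipid, RNA dose and serum withdrawal, and your reference genes absorb a general loss of RNA. An artefact would have to be specific to the mimic and halve collagen transcripts four times running. At a modest 5 nM, nonspecific toxicity of that size is unlikely if the cultures look alike.

The mimic could instead act through an upstream regulator, such as TGF-β signalling or proliferation. That is plausible, and COL4A1 and COL4A2 share a bidirectional promoter, so their agreement is not independent evidence of two direct targets. Still, an indirect effect would be a real response to let-7a-5p, which is what this screen asks about.

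You could conclude that raising let-7a-5p lowers COL4A1 and COL4A2 mRNA by about 50%, and ITGA7 mRNA by about 30%, in this donor's fibroblasts at 36 hours after transfection under these conditions. All three merit binding-site work, with the collagens first. Direct targeting would need wild-type and site-mutated 3′ UTR reporters, and regulation by endogenous let-7 would need an inhibitor experiment.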